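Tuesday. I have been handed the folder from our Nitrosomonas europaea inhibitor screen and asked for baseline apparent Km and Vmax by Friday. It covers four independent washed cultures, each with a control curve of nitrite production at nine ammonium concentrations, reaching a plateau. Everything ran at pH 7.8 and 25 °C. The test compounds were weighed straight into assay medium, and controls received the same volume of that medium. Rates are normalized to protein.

The compounds went straight into medium, so these controls never met an organic solvent. That decides whether I can reuse them.

I would hesitate if the stocks had been made in DMSO. At 0.1%, it can pull both Km and Vmax down by something like 10% to a third, apparently more in Nitrosospira multiformis than in our species. Growth can stay normal and the curves still fit, so nothing in the folder would warn me. Findings differ among labs, and I would have to check by splitting cultures and running full curves with and without it.

Here the controls already are the solvent-free reference. I have nothing to correct and no reason to order another experiment, so I will do the ordinary analysis.

First, I will confirm that each rate comes from the linear part of its nitrite time course.

Second, I will fit v = Vmax × S/(Km + S) to each culture separately, with S as total ammonium, and look over the residuals. The curves reach a plateau, so Vmax should be well constrained.

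Third, I will also express Km as free ammonia. Temperature and pH were constant, so one conversion serves throughout. The fraction is 1/(1 + 10^(pKa − pH)). With pKa 9.25 and pH 7.8, I multiply by about 0.034.

Fourth, I will average the four estimates of each parameter and give 95% intervals as mean ± 3.18 × SD/√4. My sample size is the number of cultures, and the intervals describe precision across them.

Finally, I will write these up as whole-cell apparent values, stating the pH, temperature, protein normalization and substrate basis, and noting that the medium contained no added solvent. The existing data are enough for Friday.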